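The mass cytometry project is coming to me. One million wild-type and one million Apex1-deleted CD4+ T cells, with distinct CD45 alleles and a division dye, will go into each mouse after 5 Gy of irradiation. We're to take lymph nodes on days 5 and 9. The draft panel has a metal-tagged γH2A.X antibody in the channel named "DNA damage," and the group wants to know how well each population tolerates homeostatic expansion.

Set aside day 5 cells for an abasic-site assay before anything goes into the mass cytometer. The instrument destroys what it reads, so that portion has to go to the fluorescence sorter. I'll split it by CD45 allele and dye peak (undivided, 1–2 divisions, more than 2), then assay the DNA with an aldehyde-reactive probe. I also want cleaved caspase-3 and annexin V that day.

My worry is that channel name. A thriving wild-type population will be rich in γH2A.X simply as its normal proliferating state. The knockouts should come out lower in the nodes, yet they are the ones collecting abasic sites and dying more often. A heat map would paint them as the healthier cells, whether the antibody carries a metal or a fluorophore.

Since other groups' results are mixed, I'll confirm the direction myself on both days, using live cells from the same mouse, with and without matching for division and DNA content on a parallel flow aliquot. I'll rename the channel "phospho-H2A.X" and judge tolerance from lesions and apoptosis.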